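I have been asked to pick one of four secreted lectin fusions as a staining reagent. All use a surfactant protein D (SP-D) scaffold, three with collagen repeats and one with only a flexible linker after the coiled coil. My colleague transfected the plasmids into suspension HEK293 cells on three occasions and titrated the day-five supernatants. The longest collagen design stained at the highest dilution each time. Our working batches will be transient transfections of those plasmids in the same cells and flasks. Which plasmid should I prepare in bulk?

The working batches will come from transfected plasmid, exactly as the test batches did. That matters, because a collagen-containing SP-D winner would make me hesitate if it were headed for a poxvirus genome. Such a design can lead when plasmids are transfected into infected cells, then be poorly expressed by the recombinant and lose to a collagen-free version with a linker. The evidence for this is narrow and the cause unknown, but I would build both viruses and choose from their supernatants.

Nothing here moves into a viral genome. Activity per volume is roughly concentration multiplied by activity per unit protein, and my colleague's titrations already capture both under the conditions we will use. I have no reason to carry the collagen-free design forward as insurance.

I will check that the endpoints were read at the same unsaturated signal, then prepare the plasmid for the longest collagen design. The first working batch gets the usual titration to set its staining dilution.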